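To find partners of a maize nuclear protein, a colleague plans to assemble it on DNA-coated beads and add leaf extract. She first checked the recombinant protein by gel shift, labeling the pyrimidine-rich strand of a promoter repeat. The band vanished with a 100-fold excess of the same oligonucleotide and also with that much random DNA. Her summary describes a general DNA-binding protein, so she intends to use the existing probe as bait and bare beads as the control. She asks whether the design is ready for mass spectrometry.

Choose the bait and control only after measuring the protein's affinity for the purine-rich strand, the pyrimidine-rich strand, the duplex and scrambled versions of each. The partner list depends on that choice. A weak bait may lose the protein during washing, leaving mostly extract proteins that stick to DNA on their own.

The description in her summary goes beyond the evidence. For limiting protein and saturating probe, a competitor at x-fold excess with an r-fold higher dissociation constant (Kd) leaves about 1/(1 + x/r) of the band. Setting x to 100 and r to 10 gives 9%, so a real preference can look like none. Her experiment also says nothing about the purine-rich strand, which might hold the protein much better.

Order the DNAs with biotin, matching the scrambles for length and composition. Add equal-length variants carrying different numbers of repeats to find where extra copies stop helping. Immobilize each on a surface plasmon resonance chip at the same low level, near 60 response units. After a blank, inject a twofold protein series covering 50 to 800 nM, with three minutes on and ten minutes off, and move the series if it fails to bracket a Kd.

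Obtain each apparent Kd from R = Rmax × P/(Kd + P), in which P is protein concentration, R is equilibrium response and Rmax is response at saturation. Express preferences as ratios, assigning just a lower bound on Kd where binding is too weak to fit. Confirm that the tag alone, if there is one, does not bind, and that any available binding-site mutant binds less. Follow up a disagreement with the gel by titrating competitor against the strongest ligand at subsaturating protein.

If a clear favorite emerges, use it as bait and its scramble as the control. If none does, her bait is defensible. Neither outcome establishes where the protein binds in a leaf.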